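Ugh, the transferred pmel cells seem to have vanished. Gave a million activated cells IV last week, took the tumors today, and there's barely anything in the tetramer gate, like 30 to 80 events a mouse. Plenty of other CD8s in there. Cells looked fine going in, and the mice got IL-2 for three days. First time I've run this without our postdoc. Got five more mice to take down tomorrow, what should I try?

The tetramer may be missing them, since pmel cells can downregulate their TCR in tumors. For tomorrow:

1. Stain for the congenic marker, usually Thy1.1, after checking that donors and hosts differ. Otherwise use Vβ13, against an untransferred control.

2. Take spleen, draining nodes and blood, and acquire the whole tumor sample with counting beads.

3. Pretreat with 50 nM dasatinib for 30 minutes at 37°C, then add tetramer before anti-CD8. Check it on donor splenocytes.

Thy1.1-positive, tetramer-negative cells mean a detection problem. Cells in spleen but not tumor suggest poor homing or local survival. Few anywhere means poor engraftment, so check whether your postdoc irradiated the hosts (typically 5 Gy) or vaccinated with gp100. Without those, low recovery is common even with a good injection.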